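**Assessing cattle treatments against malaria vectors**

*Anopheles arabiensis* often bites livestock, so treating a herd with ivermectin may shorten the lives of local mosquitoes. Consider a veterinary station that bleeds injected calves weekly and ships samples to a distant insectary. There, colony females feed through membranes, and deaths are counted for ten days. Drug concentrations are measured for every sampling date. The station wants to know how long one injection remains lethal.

The test meal should resemble what a mosquito draws from the animal. Freeze the plasma when it is collected, and restore a hematocrit of about 0.35 with fresh, compatible bovine red cells before feeding. Then calculate:

Meal concentration = plasma concentration × (1 − 0.35).

Thawed whole blood risks poor feeding. Plasma alone is readily eaten, yet it can misstate killing while controls remain healthy. Relative to whole blood with the same ivermectin concentration, it is less lethal to *An. dirus* and more lethal to *An. minimus*. Even the direction of error is therefore unknown for *An. arabiensis*. Reconstitution also needs validating against fresh cattle blood at matched, partly lethal concentrations.

Adult diet matters as well. Provide 5% multivitamin syrup with 5% sucrose during the first 48 hours of adult life, followed by 10% sucrose. This appears to reduce background deaths while avoiding most of the rise in median lethal concentration (LC50) that longer supplementation causes in *An. dirus*. The evidence does not extend to *An. arabiensis*, so compare survival and LC50 with an unsupplemented group.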